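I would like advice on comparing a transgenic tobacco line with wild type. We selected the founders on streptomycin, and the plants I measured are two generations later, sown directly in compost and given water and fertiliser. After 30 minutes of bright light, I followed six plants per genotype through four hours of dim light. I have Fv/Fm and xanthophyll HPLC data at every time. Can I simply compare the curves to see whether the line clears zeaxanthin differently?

Compare the pigment recovery curves directly, treating each plant as one replicate. For every sample, calculate the de-epoxidation state as 100 × (Z + 0.5A)/(V + A + Z), where Z is zeaxanthin, A is antheraxanthin and V is violaxanthin. Check whether the genotypes begin recovery at similar values, then test the genotype-by-time interaction in a model that allows for repeated sampling of each plant. A slower fall from a similar peak points to slower epoxidation. Present Fv/Fm alongside it to describe photosystem II recovery.

Streptomycin complicates this reading when it is in the leaves during the experiment. There it blocks photosystem II repair and can prolong zeaxanthin retention even with unchanged Fv/Fm, so a drug effect could pass for a genetic one. Your selection took place two generations ago, and the measured plants grew without the antibiotic. You therefore need no additional antibiotic control or uptake test. Report any difference, with its confidence interval, as a property of this line.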